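A large letter built from small ones flashes on a screen, and a volunteer is told which level to read. The resulting score of bias toward wholes or details is consistent within a sitting but repeats poorly next week, probably because temporary states colour the entire sitting.

In chemistry, a calculation of an excited molecule's magnetism can pass its internal check while another method classifies the same ring oppositely. The reason remains unknown. In neither field does internal consistency guarantee that an answer will travel.

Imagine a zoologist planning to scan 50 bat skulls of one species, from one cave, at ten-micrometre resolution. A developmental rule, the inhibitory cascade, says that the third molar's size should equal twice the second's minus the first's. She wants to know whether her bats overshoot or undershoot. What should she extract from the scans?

Any single yardstick would be shared by all her observations, so her statistics could never reveal its influence. Like one sitting or one chemical method, it could make a conditional answer look general, with slender teeth passing for big ones.

The same third molars can overshoot in length and undershoot in area, and neither is the established choice. That finding rests on one rodent species, so bats need checking. She should measure every crown's length and width repeatedly, multiplying them for area. For length and area separately, she should subtract predicted from observed size, divide by first molar size, and put a 95% interval around the mean. Her paper should then give one direction for length and one for area.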